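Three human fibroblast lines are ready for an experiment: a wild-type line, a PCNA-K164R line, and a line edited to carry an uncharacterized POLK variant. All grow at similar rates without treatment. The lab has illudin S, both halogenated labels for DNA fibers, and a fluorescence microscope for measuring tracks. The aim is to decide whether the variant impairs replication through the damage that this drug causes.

**Leave about three hours between removing illudin S and adding the second label.** The reason follows from what a track records.

A fork moving at average speed v during a pulse of duration t leaves a track of length L = v × t. Poor tolerance lowers v only once there are lesions in the fork's path. The effect of illudin S continues to develop after washout, probably because the compound must be reduced before it reacts with DNA. Adding IdU at once keeps the colors near each other, but samples v while even a deficient line may be close to full speed.

We therefore need one speed from before exposure and another from well after it:

1. Record the baseline with 25 µM CldU for 30 minutes, then wash.
2. Apply 50 ng/ml illudin S for one hour.
3. Wash, and incubate for three hours with neither drug nor analog.
4. Record the later speed with 250 µM IdU for 30 minutes.
5. Rinse in cold PBS, harvest, and spread and stain as usual.

Four hours separate the labels, during which forks travel, terminate and initiate. Neighboring tracks may belong to different forks, so collect a length distribution for each color without requiring contact. Because t is equal, it cancels, and median IdU length divided by median CldU length estimates the fraction of speed retained.

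That reading assumes that waiting alone changes nothing. Put all three lines through the same schedule with vehicle, and check for ratios near one. Treated wild type may also remain near one, so use shortening in PCNA-K164R to confirm that the drug worked. A reproducible drop in the variant relative to wild type then indicates impaired tolerance.

The three-hour figure rests on little evidence, and the delay in adduct formation is inferred. Pilot zero, one and three hours in your background, and take the shortest gap that clearly resolves the deficient control. Longer is not automatically better, since RPA and γH2AX signals rise by about six hours and collapse may then contribute to shortening.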